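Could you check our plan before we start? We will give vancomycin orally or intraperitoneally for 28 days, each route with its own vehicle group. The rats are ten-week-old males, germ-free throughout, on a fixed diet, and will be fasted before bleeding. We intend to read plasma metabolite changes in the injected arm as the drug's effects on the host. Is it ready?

You are trusting a treated group to lack one particular activity. If it has that activity after all, part of the effect gets assigned to the background. In flies, for instance, the disabled form of a nerve-silencing protein can itself impair behaviour, making normal performance look poorer than it is.

In ordinary rats I would question your reading. Repeated intraperitoneal vancomycin lowers their plasma secondary bile acids and hippuric acid much as oral dosing does, probably because some reaches the intestinal bacteria.

That explanation needs bacteria, however, and your rats have none. Even if the drug enters their intestines, it cannot change microbial metabolism there. Go ahead as written, compare each arm with its vehicle, and attribute the injected arm's changes to effects on the host.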